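An extra hydroxyl group marks the forms of the lipid Gb3 that barely respond to enzyme therapy in the kidneys of mice with Fabry disease. Nobody knows why they persist, but counting them with the responsive forms narrows the apparent gap between treatments.

In vessel-lining cells, the protein DLC1 stops the molecular switch Rho from turning on at the cell's underside. A whole-cell extract misses this, because Rho elsewhere still turns on. In each case, a broad total obscures a narrow effect.

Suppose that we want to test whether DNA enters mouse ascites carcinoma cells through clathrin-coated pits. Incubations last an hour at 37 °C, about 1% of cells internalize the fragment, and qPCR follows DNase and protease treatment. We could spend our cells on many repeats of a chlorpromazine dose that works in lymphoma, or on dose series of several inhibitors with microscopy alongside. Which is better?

The qPCR is also a broad total, in which other contributors can drown out the target.

| Role | Kidney | Vessel cell | Carcinoma |
|---|---|---|---|
| Target | Non-hydroxylated Gb3 | Underside Rho | Competent 1% |
| Remainder | Hydroxylated Gb3 | Other Rho | Other 99% |
| Total | All Gb3 | Cell extract | Pellet DNA |

The first two remainders merely dilute, but this one can grow. Chlorpromazine can lower the signal in lymphoma yet raise it about thirtyfold in this carcinoma despite stripping, probably through membrane damage. Inhibition could be mistaken for compensatory uptake.

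Choose the dose series, so that leakage can be both measured and limited. Use fluorescent DNA with an impermeant dye to estimate the competent fraction f, the newly leaky fraction d, and the relative DNA per leaky cell k. Keep kd/f well below the fall you hope to see, or else sort intact cells or switch drugs. Accept the clathrin route only if independent inhibitors then reproducibly lower internalized DNA.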